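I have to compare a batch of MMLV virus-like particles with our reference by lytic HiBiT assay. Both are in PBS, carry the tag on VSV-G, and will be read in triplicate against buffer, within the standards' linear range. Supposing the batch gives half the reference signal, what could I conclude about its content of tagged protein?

Saturation would be most people's concern, but these readings will lie in the linear range.

My blank does omit the entire particle, and such controls let effects of the bulk material masquerade as specific ones. Mast cells, for instance, bind antibodies nonspecifically, so a cytometry control with those antibodies left out gets the cells assigned to the wrong lineage. Likewise, untagged MMLV/VSV-G particles give lytic signal that buffer misses, and it can account for a scarce cargo's entire reading.

To mislead me, though, that background must be a substantial share of the total. My tag is on the abundant envelope protein, which reads roughly a hundredfold above untagged particles. An error near 1% cannot explain a twofold difference.

I'll subtract buffer as usual. Half the signal would mean about half as much VSV-G per microlitre, so I would use twice the reference volume to match the envelope dose.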